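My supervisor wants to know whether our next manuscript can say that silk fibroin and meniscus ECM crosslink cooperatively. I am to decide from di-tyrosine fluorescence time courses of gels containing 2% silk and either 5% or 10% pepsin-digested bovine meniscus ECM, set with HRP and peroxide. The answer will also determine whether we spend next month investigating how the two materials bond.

Any claim of cooperation depends on what I expect from the ingredients separately, and the ECM half of that expectation is easy to get wrong. This material gets dimmer during its first ten minutes or so with HRP and peroxide, increasingly so at higher peroxide doses, and only then brightens a little. Neither time zero nor a well without peroxide accounts for that. Using them, I could assign ECM a negative contribution and misread how far a blend exceeds its parts.

First, I need 5% ECM, 10% ECM and 2% silk, each on its own, beside the two blends. All of them will have 10 U/mL HRP and 0.01% H2O2. I will collect 360/460 nm readings at 37 °C, at 5-minute intervals for 180 minutes.

Second, I will set each ECM-only trace to zero at the end of its fall and tabulate how far it fell. This is a working choice, with no accuracy comparison against the usual baseline behind it. It loses whatever crosslinks form during the fall and does not correct any subsequent dimming.

Third, I will zero silk and blends at their opening readings and compute:

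difference = blend − (silk + matching re-zeroed ECM).

Fourth, I will set that difference beside the tabulated fall. Re-zeroing has raised my expected total by exactly that amount, while a blend could be concealing its own dip beneath the silk signal. So a deficit no larger than the fall gives me no grounds to claim inhibition. A difference within replicate scatter is consistent with simple addition. A small surplus does occur in ECM-rich blends, but its origin is unknown and it does not show that silk has bonded to ECM.

I will have the manuscript state whether the blends match, exceed or fall short of their summed components. If we want to claim bonds between the materials, next month goes to obtaining independent chemical evidence.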